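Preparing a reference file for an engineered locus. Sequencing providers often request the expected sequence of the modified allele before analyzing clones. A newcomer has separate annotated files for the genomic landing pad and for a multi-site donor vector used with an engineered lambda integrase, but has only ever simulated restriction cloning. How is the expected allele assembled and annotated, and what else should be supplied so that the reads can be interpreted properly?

Build the allele by hand in a sequence editor, treating recombination as one crossover that inserts the entire circular donor. Identify which donor att site partners the pad site. With IntC3, an attP pad and a donor carrying both attB and attL, start with attL, which this enzyme appears to favor over the natural partner attB. Orient the partners' shared cores alike, and reopen the donor at the start of its core. Paste it immediately before the pad's core. The final length should equal pad plus donor exactly.

Annotate both junctions (attL and attR for insertion through attB, or attP and attL for insertion through attL), unused att sites, cassettes, backbone and primers, and check any reading frame created across a junction. Include at least 1 kb of genomic flank on each side, extending beyond the outermost primers.

Supply GenBank and FASTA versions, plus the empty pad, donor and wild-type locus, so that unmodified alleles and residual plasmid are recognizable. Site preference may differ in your system, so include references for each competing route, including insertion of a backbone-free circle, and let the junction reads decide. Add the genome build, sample list and expected amplicon sizes. Any subsequent excision step needs its own reference.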